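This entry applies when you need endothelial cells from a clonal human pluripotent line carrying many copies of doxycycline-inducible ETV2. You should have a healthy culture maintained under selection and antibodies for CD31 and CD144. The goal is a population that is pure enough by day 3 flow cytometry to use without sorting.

1. Seed 100,000–300,000 cells/cm² for near confluence overnight, because numbers decline during induction.
2. Give only plain DMEM/F12 and 1 µg/mL doxycycline for three days. Medium choice matters greatly: insulin reduces purity, mTeSR is somewhat worse, and LaSR can leave most cells unconverted.
3. Accept the losses, then expand on collagen IV in supplemented endothelial medium, because yield is recoverable after conversion.
4. Check each new clone by flow against your previous medium, because reports from different labs conflict.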